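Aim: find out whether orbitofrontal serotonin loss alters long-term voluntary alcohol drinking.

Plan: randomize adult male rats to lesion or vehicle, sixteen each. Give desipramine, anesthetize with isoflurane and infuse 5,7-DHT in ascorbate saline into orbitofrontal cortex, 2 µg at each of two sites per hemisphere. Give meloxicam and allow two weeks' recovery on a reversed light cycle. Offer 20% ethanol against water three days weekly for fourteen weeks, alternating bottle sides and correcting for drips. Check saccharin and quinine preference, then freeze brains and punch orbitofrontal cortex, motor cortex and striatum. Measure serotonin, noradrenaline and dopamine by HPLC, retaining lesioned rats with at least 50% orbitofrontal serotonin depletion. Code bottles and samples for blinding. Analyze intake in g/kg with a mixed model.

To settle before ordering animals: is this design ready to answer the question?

Your lesion procedure covers the usual chemical hazards. Desipramine limits toxin uptake into noradrenergic terminals, ascorbate slows oxidation, and the catecholamine measurements will help reveal collateral damage. Motor cortex and striatum provide a check on spread. Altered taste, side preference and leakage could all masquerade as changes in drinking, but you have addressed each of them.

The timescale is more troublesome. Verifying a lesion at the end works when the damage is permanent, as it largely is when cell bodies are killed. A small cortical infusion of 5,7-DHT mainly destroys axons and terminals, leaving raphe neurons alive, and serotonergic axons are unusually capable of sprouting and regrowing over weeks to months. Your tissue will be collected at least sixteen weeks after surgery. A rat that was heavily depleted when drinking began could have recovered much of its innervation by then, although I cannot predict how much at this dose.

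Recovery would mislead you in two ways. A fading or absent drinking effect could be read as evidence that orbitofrontal serotonin matters little in the long term, when the serotonin had simply returned. The 50% cutoff would also discard rats whose lesions initially worked, shrinking the group and selecting for poor regrowth. Because alcohol exposure may itself affect serotonin content or recovery, that selection could depend on the very behavior you are measuring. Neither terminal HPLC nor the mixed model can distinguish a failed infusion from a recovered lesion.

I would not order the main cohort yet, as I am fairly confident that reinnervation is a serious enough risk to justify two changes. First, run a small lesion and vehicle time course, with HPLC at roughly two, eight and sixteen weeks after surgery, and limit the drinking study to the period over which depletion holds. Second, analyze all randomized rats in the primary comparison, reporting terminal depletion without using it to exclude animals. You can then relate drinking to a period when serotonin was very likely low.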